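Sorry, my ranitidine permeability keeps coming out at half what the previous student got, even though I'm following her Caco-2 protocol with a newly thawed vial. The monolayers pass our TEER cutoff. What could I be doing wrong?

Quite possibly nothing. Ranitidine crosses largely between cells, and twofold differences between Caco-2 stocks are common. I'd check these in order:

1. Your monolayers are tighter than hers. A TEER cutoff only excludes leaky ones, so compare actual values. Give the cells two or three passages after thawing, and match her passage range, serum, inserts and culture age.

2. Your cells have more efflux activity. Ranitidine is a P-glycoprotein substrate, so an efflux ratio above about two that collapses with inhibitor points here. Trying a vial from her bank is the simplest fix.

3. The assay differs slightly. Lower apical pH or cool buffer reduces permeability, so measure both. Make fresh standards, check recovery, and confirm the insert area, hydrochloride salt correction and sampling correction in your spreadsheet.

Start by putting her raw data through your calculation. Then run one plate with ranitidine in both directions, with and without 100 µM verapamil, alongside mannitol or atenolol, and propranolol. A low paracellular marker with normal propranolol suggests tighter junctions, while everything being low suggests conditions or arithmetic.

If recovery is good and the references rank correctly, establish your own baseline and report results against those references. You don't need to reproduce her exact number.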